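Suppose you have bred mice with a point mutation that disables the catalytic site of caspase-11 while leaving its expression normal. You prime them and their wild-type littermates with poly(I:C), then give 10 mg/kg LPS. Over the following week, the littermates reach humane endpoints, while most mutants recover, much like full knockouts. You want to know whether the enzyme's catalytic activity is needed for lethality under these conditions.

With a drug, we would hesitate here. Primed mice can still need TLR4 to die at this dose, so rescue might reflect blockade of that receptor. We would need a challenge that also overcomes TLR4 knockouts.

But your intervention is a defined mutation, so you already know what was disabled. Whether TLR4 is also required does not change your answer. Keep the dose, compare the littermates by log-rank test, and read clear protection as evidence that full lethality here requires catalytic activity.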